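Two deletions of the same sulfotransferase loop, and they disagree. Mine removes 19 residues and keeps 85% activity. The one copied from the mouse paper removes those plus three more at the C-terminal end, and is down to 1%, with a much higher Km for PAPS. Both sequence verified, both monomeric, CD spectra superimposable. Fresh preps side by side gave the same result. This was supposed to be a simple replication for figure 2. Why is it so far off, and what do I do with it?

One of those three residues probably contacts PAPS, or is needed to position the site. In cytosolic sulfotransferases, the long flexible loop is followed closely by a conserved motif whose arginine binds the 3'-phosphate. Losing that would raise Km without changing the CD, and make a dispensable loop look essential.

Align your protein with the mouse one and inspect a PAP-bound structure, since a numbering offset could mean you removed residues they kept. Check their PAPS concentration too, as saturating levels could mask the defect.

Then restore only the likeliest contact residue in the longer deletion, and change it to alanine in the full-length protein. Compare everything over a wide enzyme titration. An active add-back and an impaired point mutant pin the defect on that residue. If there's no clear suspect, mutate all three singly. Also restore the three positions as alanines in the longer deletion, where recovery would mean the junction was simply too tight.

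Put both deletions in figure 2 with kcat and Km, because together they map the boundary of the region that is dispensable in this assay.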